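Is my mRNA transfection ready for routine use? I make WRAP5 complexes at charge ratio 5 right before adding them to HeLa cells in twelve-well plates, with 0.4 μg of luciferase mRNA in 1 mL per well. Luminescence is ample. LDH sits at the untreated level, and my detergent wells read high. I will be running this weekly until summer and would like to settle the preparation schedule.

Yes, carry on with a new batch each week. Particle age becomes a useful adjustment when you need so much peptide and mRNA that fresh complexes make cells leak, which can happen around 1 μg of mRNA per mL. In that situation, a month at 4 °C after mixing may soften their effect. Your concentration is only 0.4 μg per mL, and a working LDH assay shows no damage. With enough light output already, you have no reason to build a waiting period into your schedule.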